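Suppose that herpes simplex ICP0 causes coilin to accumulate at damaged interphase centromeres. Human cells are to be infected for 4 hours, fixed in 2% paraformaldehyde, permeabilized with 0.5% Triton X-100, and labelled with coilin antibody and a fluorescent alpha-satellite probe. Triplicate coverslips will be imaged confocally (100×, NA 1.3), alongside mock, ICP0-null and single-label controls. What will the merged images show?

In infected interphase cells expressing ICP0, the merged images will show coilin spots overlapping or closely abutting alpha-satellite spots. With coilin in green and the probe in red, these will appear yellow or partly yellow, although not every centromere need be marked. Mock and ICP0-null samples will show coilin mainly in a few Cajal bodies, separate from the centromeres apart from occasional chance contacts.

ICP0 is an immediate-early protein, so four hours is enough for it to be made and act. It triggers the degradation of centromere proteins, but the alpha-satellite DNA remains, and the probe therefore still locates the damaged centromeres.

Could the overlap be an optical accident? This objective resolves roughly 0.2–0.3 µm laterally and somewhat under a micrometre in depth, and centromeres occupy little of the nucleus, so repeated coincidence in single optical sections is unlikely by chance. The single-label controls exclude bleed-through, and the null virus ties the redistribution to ICP0.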